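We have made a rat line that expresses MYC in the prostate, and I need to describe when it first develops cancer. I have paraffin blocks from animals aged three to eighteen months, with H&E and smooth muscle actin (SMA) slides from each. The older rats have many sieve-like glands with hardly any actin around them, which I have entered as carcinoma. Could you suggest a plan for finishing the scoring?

Stain the neighboring sections for p63 or keratin 5 before accepting any of those entries, with benign glands as your positive control. In MYC-driven mice, cribriform glands shed nearly all their muscle while they are still in situ and still have basal cells. If rats do likewise, actin alone will date cancer too early.

Find the bare borders on your SMA slides, then search them for flattened basal cells. A bridged gland that has some and stays out of the stroma is cribriform prostatic intraepithelial neoplasia (PIN). Small buds entering stroma through actin gaps are apparent microinvasion, and you should note their basal status. Reserve unequivocal carcinoma for infiltrating glands with no basal cells, confirmed at a second level. Report onset separately for those last two groups.

Examine bland buds too, since early invasion in the mouse looks less atypical than PIN.

These criteria come from descriptions of FVB mice and need revalidating in rats. Read a pilot batch with and without basal stains, see how many calls change, and then fix your rules.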